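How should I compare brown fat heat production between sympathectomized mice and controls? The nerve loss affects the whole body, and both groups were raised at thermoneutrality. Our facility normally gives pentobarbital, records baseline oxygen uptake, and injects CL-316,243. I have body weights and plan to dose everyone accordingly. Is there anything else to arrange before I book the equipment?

Run the mice awake. Pentobarbital can make their brown fat seem defective when it is normal, probably by limiting oxygen delivery in animals without sympathetic compensation. Dosing by weight cannot fix that.

Acclimate them singly at 33 °C for 90 minutes, inject saline to gauge handling, and allow a fixed settling period. Then give CL (1 mg/kg subcutaneously) and compare the rise above baseline over roughly 40–180 minutes, checking activity too.

The evidence comes from one model, so verify any deficit by measuring respiration in freshly digested brown fat.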